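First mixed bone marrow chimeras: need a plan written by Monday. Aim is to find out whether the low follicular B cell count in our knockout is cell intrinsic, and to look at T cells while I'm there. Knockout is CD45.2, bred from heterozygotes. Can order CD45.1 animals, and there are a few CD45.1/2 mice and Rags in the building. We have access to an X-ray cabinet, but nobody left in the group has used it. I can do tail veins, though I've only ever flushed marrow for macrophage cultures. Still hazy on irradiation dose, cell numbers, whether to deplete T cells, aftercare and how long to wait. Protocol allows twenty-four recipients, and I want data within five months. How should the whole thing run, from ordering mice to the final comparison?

I'd make 50:50 chimeras in CD45.1 hosts, using CD45.1/2 competitor marrow so that surviving host cells, especially T cells, can be excluded. Allow about four months.

1. Order 24 CD45.1 recipients now, aged six to eight weeks and sex-matched to donors. Reserve the CD45.1/2 mice and three donors each of knockout and wild-type littermates.
2. During two weeks of acclimatization, arrange cabinet training and dosimetry, and practice harvesting marrow sterilely.
3. Assign ten hosts to knockout plus competitor and ten to littermate plus competitor. Run the other four two to three weeks ahead to check survival and myeloid engraftment.
4. Give two doses of 4.5 to 5 Gy, three to four hours apart. Confirm this with your vet and radiation staff, since voltage and filtration matter.
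5. Flush femurs and tibias as usual, keep cells cold, filter and count. Expect roughly 30 to 50 million per donor. T cell depletion is optional on a matched B6 background, but worthwhile here because carried-over T cells would muddy your comparison.
6. Check the mixture by flow, then inject five million total cells in 150 µL PBS within 24 hours of irradiation.
7. Provide sterile cages, wet food and your facility's antibiotic regimen for two to three weeks. Weigh daily at first and follow your humane endpoints. Graft failure usually shows at days 10 to 14.
8. Bleed at six weeks and harvest at ten to twelve. Count marrow B cell precursors, splenic transitional, follicular and marginal zone cells (CD19, B220, CD93, CD21, CD23, IgM), thymocytes, CD4s, CD8s and neutrophils.

For each subset, calculate the CD45.2 to competitor ratio, normalize to neutrophils or marrow progenitors in that mouse, and compare groups, accounting for shared donors. Selective loss of knockout follicular cells indicates an intrinsic defect, while rescue suggests an extrinsic one.

If CD45.1/2 donors fall through, use CD45.1 competitors in irradiated Rags, normalizing to early B cell stages cautiously because those hosts are CD45.2.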